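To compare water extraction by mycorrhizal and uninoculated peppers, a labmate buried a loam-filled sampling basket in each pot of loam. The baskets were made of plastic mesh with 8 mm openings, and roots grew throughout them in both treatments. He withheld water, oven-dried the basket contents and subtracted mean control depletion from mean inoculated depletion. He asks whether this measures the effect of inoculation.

The openings are 8 mm wide, and roots occupy the baskets in both treatments. Fine, root-excluding mesh can mislead because drying loam loses contact with it, stranding control water that hyphae appear to unlock. Here, roots take up water inside the baskets and soil is continuous through the holes, so no barrier calibration is needed.

His subtraction is sound. He should report it with a confidence interval, using pots as replicates, and describe it as the overall effect of inoculation, including any change in root growth or plant size.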